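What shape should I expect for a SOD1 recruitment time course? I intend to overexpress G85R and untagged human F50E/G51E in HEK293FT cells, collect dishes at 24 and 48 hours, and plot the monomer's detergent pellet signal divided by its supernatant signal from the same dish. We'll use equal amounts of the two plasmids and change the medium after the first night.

Having more cells on day two won't inflate the plot by itself, since each point is a ratio within one dish. But you are assigning a change over time to one protein when its engineered companion may be changing too. Anything that accumulates and loses solubility independently can trace a convincing recruitment curve. Expect little insoluble monomer early and plenty later, a rise that you could wrongly put down to capture by G85R.

By 48 hours, this monomer alone reaches roughly the insolubility of the ALS mutant A4V, probably partly for want of dimer stabilization. Neither its almost normal purified fold nor its diffuse fluorescent fusions predict that.

Collect monomer-only and G85R-only dishes at both times, with wild-type and A4V standards. Plot them separately instead of subtracting, because co-expression actually reduces the insoluble amounts of both proteins at 24 hours. Label your axis "insolubility" until you have independent evidence of shared aggregates.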